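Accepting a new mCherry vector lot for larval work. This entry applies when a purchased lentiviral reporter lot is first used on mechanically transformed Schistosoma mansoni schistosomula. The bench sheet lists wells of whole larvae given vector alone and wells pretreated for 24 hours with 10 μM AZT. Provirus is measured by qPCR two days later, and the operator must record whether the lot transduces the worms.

1. Never reject a lot because AZT leaves the signal unchanged. Expect similar readings in intact larvae even with integration, although the evidence is limited.
2. Do not rely on substituting nevirapine. It needs no metabolic activation, yet can also have no effect.
3. Add wells receiving an equal dose of DNase-treated vector heated at 65°C for two hours. This control needs no drug delivery and should read near background.
4. Sequence vector–genome junctions, because heating cannot exclude unintegrated DNA. Accept the lot when heating abolishes the signal and the vector's terminal CA directly joins worm DNA.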